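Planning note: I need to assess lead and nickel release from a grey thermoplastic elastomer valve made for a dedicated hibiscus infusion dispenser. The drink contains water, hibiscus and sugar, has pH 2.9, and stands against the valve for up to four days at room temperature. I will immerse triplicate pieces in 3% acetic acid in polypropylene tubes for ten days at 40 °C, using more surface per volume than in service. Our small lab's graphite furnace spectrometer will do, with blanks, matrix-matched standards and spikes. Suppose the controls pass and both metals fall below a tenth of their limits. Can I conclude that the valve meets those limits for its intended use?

The inference holds if the test extracts at least as much metal as service would, or if any shortfall is small beside the tenfold margin. Acidity comes first, since it largely drives the release of metals from pigments and fillers. Three per cent acetic acid has a pH of about 2.5, against 2.9 for the drink. The test also lasts two and a half times as long, runs warmer and uses more surface per volume. Each difference favours release, as do any freshly cut edges.

Hibiscus does contain organic acids and anthocyanins that bind metals more strongly than acetate. This could matter for bare metal or a glaze, where surface dissolution controls release. In an elastomer, however, most particles are enclosed in polymer, which small acetic acid molecules penetrate more readily than these larger, polar ligands. The ligands are also substantially protonated at pH 2.9, and lead and nickel acetates are soluble, so the simulant will not saturate at trace levels. Complexation is unlikely to overcome both the harsher exposure and a factor of ten. The drink has no fat or alcohol to swell the polymer, and a dedicated dispenser brings no other beverages into consideration.

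A falsely low reading is the other concern. Loss to polypropylene walls is slight at this acidity, while matrix-matched standards and spikes address signal suppression in the furnace. Contamination would raise the results and show in the blanks. Repeated filling should generally lower release as accessible metal is depleted, making fresh pieces a conservative case.

With the controls passing and both metals below a tenth of their limits, the risk of an exceedance in service is small. The test can proceed as planned, and that result would support concluding that the valve meets the lead and nickel limits for its intended use.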